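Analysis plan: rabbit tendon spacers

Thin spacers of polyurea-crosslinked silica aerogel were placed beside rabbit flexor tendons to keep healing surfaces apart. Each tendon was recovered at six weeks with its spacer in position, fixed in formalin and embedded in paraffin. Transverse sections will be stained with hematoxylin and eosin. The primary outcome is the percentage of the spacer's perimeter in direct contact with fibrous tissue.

Sections will be mounted on egg albumin-coated glass to keep the spacer attached through staining and coverslipping. Poly-L-lysine, silane and Superfrost slides will be avoided because the aerogel, despite withstanding embedding and microtomy, readily lifts off them in the early staining steps. Contact cannot be measured against the resulting hole. Since support for albumin is limited, we will first examine a pilot slide before dewaxing and after coverslipping to confirm retention. Any section lacking its spacer will be recut onto albumin or, failing that, recorded as not assessable for contact.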